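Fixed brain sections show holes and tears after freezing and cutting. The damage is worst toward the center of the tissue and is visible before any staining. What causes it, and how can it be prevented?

This is most likely ice crystal damage from incomplete cryoprotection, slow freezing or both. Sucrose reaches the center last, and the center also freezes most slowly, so large crystals grow there and leave holes that tear during cutting.

For a mouse brain, postfix overnight in 4% paraformaldehyde at 4°C, then move it through 15% and 30% sucrose in PBS, waiting until it sinks in each. This usually takes overnight for the first and two or three days for the second. Use at least ten tissue volumes with gentle rocking, and allow an extra day after sinking. Cut larger brains into slabs about 3 to 5 mm thick.

Blot off the surface sucrose, embed in a small amount of OCT, and freeze in isopentane cooled with dry ice to about minus 50°C. Powdered dry ice also works well. Avoid freezing in the cryostat or a freezer, which is too slow, or directly in liquid nitrogen, which can crack the block. Store it sealed at minus 80°C without thawing, and let it equilibrate in the cryostat at about minus 20°C for at least 30 minutes before cutting.

Poor fixation is the next possibility, particularly if the brain was fixed by immersion or the center was soft and pink. Improve the perfusion, or slice the tissue before fixing it. Cutting faults are easier to recognize, since a nicked blade leaves straight scores and an overly cold block gives parallel cracks, whereas ice leaves a spongy pattern. If a fresh blade and a slightly warmer block change nothing, the damage is in the tissue.

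Existing holes cannot be repaired, although cutting at 30 to 40 µm may hold the remaining sections together. Try the revised protocol on a spare brain first, cutting one hemisphere on a vibratome without freezing. If only the frozen half has holes, you have confirmed the cause, and vibratome sectioning gives you a reliable fallback.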